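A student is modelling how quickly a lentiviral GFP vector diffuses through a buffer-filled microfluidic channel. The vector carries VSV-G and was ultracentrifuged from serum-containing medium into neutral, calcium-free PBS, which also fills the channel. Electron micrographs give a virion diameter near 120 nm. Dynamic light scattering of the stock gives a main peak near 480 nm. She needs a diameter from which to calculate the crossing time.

**Why might 120 nm mislead her?**
When serum protein is scarce relative to virus, these virions can self-aggregate. The 480 nm peak probably represents clusters, alongside some free particles.

**How can she check?**
She should titrate serum up to 10% into diluted aliquots below pH 7.4, with serum blanks. Dispersal should shrink the large peak and let the signal survive 0.2 µm filtration.

**What changes in her model?**
Diffusion time scales with diameter, so clusters take about four times longer. She should model both populations, remembering that scattering overstates the clusters' share by number.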